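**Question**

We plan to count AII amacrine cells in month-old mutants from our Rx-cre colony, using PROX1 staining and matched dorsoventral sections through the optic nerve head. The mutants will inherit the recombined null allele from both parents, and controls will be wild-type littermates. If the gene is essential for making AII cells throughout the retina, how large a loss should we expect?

**Best answer**

A Cre line sampled in a single plane makes me ask whether some cells could keep the gene. When deletion must happen separately in each cell, those passed over develop normally and soften the phenotype. Rx-cre can be complete nasally but mosaic elsewhere, which is why conditional knockouts warrant nasotemporal sections, separate nasal counts and target-protein staining of survivors.

Your mutants, though, inherit two copies that are already deleted. Every retinal cell is null whatever Cre does, so there is nothing to escape. If the gene is essential, expect virtually complete loss. Keep your dorsoventral sections and compare the matched fields as planned.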